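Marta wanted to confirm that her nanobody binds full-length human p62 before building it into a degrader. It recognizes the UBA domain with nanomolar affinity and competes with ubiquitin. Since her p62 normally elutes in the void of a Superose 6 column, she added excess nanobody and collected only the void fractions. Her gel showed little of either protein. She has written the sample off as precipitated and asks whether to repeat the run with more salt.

Before changing the buffer, Marta should look in the later fractions. Her collection window assumed that a nanobody at the C-terminus only adds mass, leaving polymerization through the N-terminal PB1 domain untouched. Yet a UBA nanobody can disrupt p62 oligomers with PB1 intact. That loss far outweighs the roughly 13 kDa each nanobody adds, so her complex may have gone to waste.

She should repeat the experiment as follows.

1. Run wild-type p62 and the assembly-defective K7A/D69A mutant separately to bracket the likely shift. Globular standards mislead because p62 has disordered regions.
2. Titrate nanobody against fixed p62 until it exceeds the subunit concentration and free nanobody is well above the dissociation constant. Run nanobody alone too.
3. Collect everything from the void through the free-nanobody peak. Examine fractions at and slightly ahead of the mutant's position first.
4. Check on gels whether the missing p62 reappears there at full length, together with nanobody. Fragments suggest proteolysis, while poor overall recovery leaves precipitation possible. Matching the mutant does not prove that p62 is monomeric.
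5. Count large particles by negative-stain electron microscopy. Also count p62 puncta in cells with and without the nanobody, each with and without bafilomycin A1. A decrease that survives lysosomal blockade argues against faster clearance, although ubiquitin competition could contribute.

The outcome matters for her degrader. Capture needs closely packed LC3-interacting motifs, so a disruptive binder may work only on cargo dense enough to cluster p62 itself. She should compare soluble, oligomeric and organelle-bound mCherry-GFP reporters, scoring red-only puncta and protein loss. She should include p62 fused directly to the targeting module as a positive control and verify dependence on p62 and ATG5. For soluble cargo, she should seek a binder that preserves oligomers.

The evidence for disruption comes from one nanobody, and both the mechanism and the required cargo density are unknown. Hers may behave differently.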